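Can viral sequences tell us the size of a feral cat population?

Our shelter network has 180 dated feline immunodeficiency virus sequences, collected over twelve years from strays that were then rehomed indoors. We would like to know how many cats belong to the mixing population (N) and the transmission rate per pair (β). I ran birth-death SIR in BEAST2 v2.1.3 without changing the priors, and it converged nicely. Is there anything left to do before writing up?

Get a second estimate from kernel-based approximate Bayesian computation. Your setup can converge on roughly five times too many cats and a tenth of the true β. The kernel approach usually gets closer, although BEAST2 remains preferable for removal and sampling rates.

Start from a rooted, time-scaled, bifurcating maximum-likelihood tree. For every proposal, simulate ten trees and randomly trim them to 180 tips. Ladderize everything and rescale each tree to unit mean branch length.

For each pairing of internal nodes across two trees, compute Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright), where d² adds up squared differences between corresponding child branches. Use zero for tips or unlike child configurations. The sum is K, and averaging K(A,B)/√[K(A,A)K(B,B)] over simulations gives k.

Take 10,000 symmetric steps under uniform priors, accepting step t with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t).

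Similar βN with a larger N from BEAST2 suggests the bias. Other groups' findings conflict, so check both methods against simulated alignments from cat populations of known size.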